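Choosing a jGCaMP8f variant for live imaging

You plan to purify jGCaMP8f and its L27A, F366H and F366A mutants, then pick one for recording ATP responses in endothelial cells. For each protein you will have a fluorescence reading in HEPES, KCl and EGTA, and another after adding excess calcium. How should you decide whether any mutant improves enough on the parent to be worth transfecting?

Put magnesium in the buffer before rejecting anything. At 2 mM, it removes about three quarters of jGCaMP8f's dynamic range. L27A suffers similarly, while F366H and F366A lose much less. The order barely changes, but the gaps widen, so a useful mutant can look marginal without magnesium.

1. Prepare 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, at pH 7.5 and 20°C.
2. Dilute the parent and each mutant to the same concentration, between 0.5 and 1 μM, and read fluorescence.
3. Add saturating CaCl₂, keeping pH constant, and read again.
4. Divide the second reading by the first, and shortlist on this range.
5. Compare saturated brightness too, since F366H is less than half as bright as the parent.
6. Image the finalists and parent in your endothelial cells with ATP and with 2–10 μM ionomycin, although some cells will not respond to ionomycin. Include GCaMP6f, which responds more strongly than F366H in HUVEC despite a smaller purified range in magnesium.

Why does the plain buffer mislead? Magnesium brightens calcium-free jGCaMP8f and leaves its saturated fluorescence alone, so the denominator grows and the range shrinks. Cytosol contains magnesium, which the plain buffer omits. The effect is established for these purified proteins in the recipe above, but its size is not established at 37°C, pH 7.2 or the cytosol's 0.5–1 mM free magnesium.

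Why F366H beats its parent in cells is unsettled. Lower magnesium sensitivity could explain it, but so could calcium affinity, resting activation or pH sensitivity. Purified ranges also overpredict its advantage in HUVEC, where you should expect about twofold with ATP and little with ionomycin.

The procedure is the same whichever explanation holds. Shortlist in magnesium, then adopt the sensor that performs best in your cells.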